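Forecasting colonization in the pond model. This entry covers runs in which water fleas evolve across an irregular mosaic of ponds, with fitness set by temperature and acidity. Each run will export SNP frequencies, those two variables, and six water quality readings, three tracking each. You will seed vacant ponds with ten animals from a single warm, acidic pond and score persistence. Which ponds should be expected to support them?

1. Confirm that the readings correlate with their drivers at no more than about 0.8, because the advantage described here is known within that range.
2. Filter SNPs to minor allele frequencies above 1%. Skip outlier scans, which don't reliably help.
3. Set K from a principal component analysis of the genetic data, so that the latent factors represent background structure.
4. Above all, model one variable at a time. With frequencies Y and environments X, loop over k in LEA using `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`. Entering drivers and proxies together degrades establishment forecasts in simulated mosaics, sometimes leaving them poorer than Euclidean environmental distance.
5. Assemble the outputs as columns of B and compute the genomic offset dᵀBᵀBd/L, which gives one mismatch score per pond. L counts SNPs, and d is the pond's difference from the source, scaled like X.
6. Check the export before reporting, as the gain is not established for natural ponds or files lacking the drivers. With both drivers present, list the lowest-offset ponds as the best prospects.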